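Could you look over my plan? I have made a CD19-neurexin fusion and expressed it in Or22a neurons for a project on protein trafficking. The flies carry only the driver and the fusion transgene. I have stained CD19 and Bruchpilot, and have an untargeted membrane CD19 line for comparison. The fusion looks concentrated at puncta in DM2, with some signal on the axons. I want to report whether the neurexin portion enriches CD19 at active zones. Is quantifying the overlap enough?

Yes, quantitative staining answers your question.

Overlap becomes misleading when it is used to certify a synthetic Notch tracer. Neurexin fusions can be enriched at active zones yet label projection neurons of other glomeruli, probably because residual ligand activates receptors at nonsynaptic contacts. In that work, one starts with synaptobrevin or syndecan and chooses by testing known non-partners. Your flies contain no synthetic receptor or reporter, so there is no such activation to misread. You are asking where a protein sits, and you can proceed as planned.

1. Process age-matched fusion and untargeted flies together, so that staining differences do not masquerade as targeting. Include driverless flies to measure background.
2. Acquire stacks with fixed settings and no saturated pixels. Use singly stained samples to check bleed-through, and beads to check channel alignment.
3. Outline the Or22a terminals by the same rule in both lines. Within that outline, define active zones from the Bruchpilot channel, with genotype hidden. Other neurons also contain Bruchpilot, so exclude puncta outside the outline.
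4. Subtract background, then divide mean CD19 intensity at active zones by mean intensity in the remaining terminal. Measure axon shafts separately.
5. Compare this ratio between the fusion and untargeted CD19. The untargeted protein shows how much overlap arises simply because terminal membrane lies close to active zones.
6. Treat each fly as a replicate, and report the difference with a confidence interval. Puncta from one animal are not independent observations.

If the fusion's ratio is reliably higher, report enrichment at the resolution of your microscope, and mention the axonal pool. Enrichment does not require that the shafts be empty. Results with such fusions vary between labs, so check that yours holds in an independent cross.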